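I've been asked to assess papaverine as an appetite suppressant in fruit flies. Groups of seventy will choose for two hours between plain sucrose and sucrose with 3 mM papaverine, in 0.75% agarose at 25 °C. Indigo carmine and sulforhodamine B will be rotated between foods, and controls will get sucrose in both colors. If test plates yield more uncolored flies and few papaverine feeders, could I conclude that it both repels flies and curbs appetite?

Both claims would rest on an absent signal, from a reporter exposed to the treatment. Whenever a treatment hampers reporting, the underlying process looks diminished even if it is untouched. I remember this from enzyme kinetics, where closure is timed through a reaction that captures the closed enzyme. A mutation that delays the capture reaction gets misread as delaying closure.

For me, eating is the process and lasting color is the report. Papaverine food is known to make indigo carmine less visible over time, though the observation is qualitative and unexplained. Where papaverine is blue, flies eating only that food could join my uncolored pile, while mixed feeders could seem to have chosen plain sucrose alone. One artifact would support both conclusions. Nor could I fix it by reassigning blank flies, since some red ones would be misclassified too.

So I couldn't conclude either from the pooled plates. I'll abandon the rotation and give papaverine food sulforhodamine B at 0.5 mg/mL on every test plate, leaving indigo carmine at 0.25 mg/mL for plain sucrose. The two-color sucrose controls will measure dye preference. Then I'll judge avoidance from (red − blue)/(red + blue + purple), and compare the colored fraction of all flies with the controls separately.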